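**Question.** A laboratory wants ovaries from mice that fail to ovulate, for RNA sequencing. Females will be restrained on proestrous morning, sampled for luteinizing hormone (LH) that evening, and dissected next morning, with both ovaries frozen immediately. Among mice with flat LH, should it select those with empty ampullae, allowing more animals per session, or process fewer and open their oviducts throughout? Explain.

**Model answer.** Selection rests on seeing nothing at one moment long after treatment. A response that has already come and gone is invisible to such a test. The insecticide lotilaner illustrates the pattern: it can briefly increase current through fly receptor channels, but recordings begun after preincubation show only block.

Here the passing event is the oocytes' stay in the ampulla. The faster method could admit ovaries that have already ovulated, and their luteal transcripts would be misread as features of ovulatory failure.

The laboratory should choose the full dissection. Some stressed mice with flat evening LH and empty ampullae have oocytes further down, apparently from early ovulation. It should collect 16 to 17 hours after the expected peak, keep the oviducts intact when removing the ovaries, and tease them open in buffered saline, logging oocyte number and position. Mice with downstream oocytes belong in a separate group. Only those with two undamaged, completely searched, empty oviducts qualify as having no detected ovulation.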